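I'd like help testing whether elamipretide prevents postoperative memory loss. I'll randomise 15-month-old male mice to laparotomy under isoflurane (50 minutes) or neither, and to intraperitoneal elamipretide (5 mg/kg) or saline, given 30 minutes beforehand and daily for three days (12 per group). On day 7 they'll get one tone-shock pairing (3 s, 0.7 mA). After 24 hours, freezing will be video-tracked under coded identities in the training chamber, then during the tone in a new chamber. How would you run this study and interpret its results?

Freezing in the training chamber depends strongly on the hippocampus, whereas freezing to the tone depends mainly on the amygdala. Since both are scored as stillness, I would consider whether surgery or drug could alter movement or anxiety enough to distort them. That would require a substantial effect lasting to days 7 and 8. Isoflurane clears within hours, reduced activity after a simple laparotomy usually resolves within a few days, and this short-lived peptide is stopped about four days before training. Any remaining sluggishness would also increase stillness, opposite to the expected deficit. Freezing is therefore a reasonable memory measure here.

Run the four groups as planned, keeping warming and analgesia consistent and balancing testing order. Analyse percentage freezing separately for context and tone by two-way ANOVA, focusing on the surgery-by-drug interaction. Lower contextual freezing after surgery with saline, with tone freezing preserved, indicates a hippocampal memory deficit. If elamipretide closes that gap while changing little in unoperated mice, conclude that it protects against postoperative memory impairment in this model.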